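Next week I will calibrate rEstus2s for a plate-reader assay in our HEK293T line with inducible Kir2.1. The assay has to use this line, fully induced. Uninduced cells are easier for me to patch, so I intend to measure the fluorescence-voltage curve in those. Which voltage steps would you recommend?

Use 20 mV steps from −120 to +80 mV, but calibrate at the assay's induction level. Kir2.1 weakens this sensor's response and displaces its midpoint positively even under clamp, increasingly so as expression rises. An uninduced curve would therefore misreport your voltages. Suppression occurs without conduction, so resistance compensation cannot cure it. Since you must keep the channel, introduce A79W into rEstus2s. This one change nearly abolishes the loss, with slight slowing. Confirm that its induced and uninduced curves agree closely, then use the induced one.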